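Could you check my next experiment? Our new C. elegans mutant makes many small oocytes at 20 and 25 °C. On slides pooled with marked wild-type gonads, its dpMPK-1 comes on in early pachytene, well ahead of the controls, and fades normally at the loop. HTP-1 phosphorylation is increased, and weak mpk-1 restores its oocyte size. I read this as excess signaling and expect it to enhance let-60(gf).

Your reading is sound, so make the cross. Extra dpMPK-1 can mislead when it is confined to the loop, as with rskn-1 loss, which suppresses activated Ras despite the added staining. Your increase lies in early pachytene, the region linked to Ras-driven small oocytes, and both the substrate staining and the mpk-1 interaction agree with it.

Grow the double alongside both singles and wild type at your two temperatures, then measure oocytes in age-matched adults. Expect enhancement, which should be easiest to see where the let-60 phenotype alone is mild.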